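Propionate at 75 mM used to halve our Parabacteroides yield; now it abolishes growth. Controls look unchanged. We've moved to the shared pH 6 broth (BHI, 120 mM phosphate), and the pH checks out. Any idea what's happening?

My best bet is the 120 mM phosphate. A buffer that cells tolerate alone can greatly strengthen propionate inhibition, so normal controls don't clear it. The added ionic strength may be why, though osmotic or phosphate-specific effects are also possible.

The other candidate, and a strong one if your old broth was nearer 7, is the pH itself. Undissociated propionic acid is the form that readily enters cells, and 75 mM propionate gives about 5 mM of it at pH 6, against 0.6 mM at pH 7. Controls can cope with pH 6 alone and still look normal.

One experiment should separate them. Make BHI at pH 6 and pH 7, each with 0, 10, 50 or 120 mM added phosphate, and test no addition, 75 mM sodium propionate and 75 mM NaCl. Use one inoculum, include your old broth as a reference, and measure pH after equilibration in the anaerobic gas and at the end. Read through 48 to 72 hours, since a long lag can resemble no growth. Divide each yield by the no-addition control at the same pH and phosphate level.

Rescue by lower phosphate implicates the buffer, so use the lowest level that holds pH within 0.2 to 0.3 units. You could try 50 mM MES instead, but it needs the same check. Inhibition by NaCl suggests total salt. Rescue only at pH 7 points to the free acid, so either return to your old pH or retitrate at pH 6 with 0, 5, 10, 20, 40 and 75 mM. If even the old broth now fails, remake the propionate stock.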